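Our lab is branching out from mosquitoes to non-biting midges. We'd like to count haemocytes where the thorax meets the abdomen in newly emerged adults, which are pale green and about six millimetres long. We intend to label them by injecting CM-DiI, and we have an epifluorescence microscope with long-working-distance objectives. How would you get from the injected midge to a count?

Start by asking what you would have to destroy to uncover that spot. If reaching a target ruptures the tissue around it, a label that was well behaved in the living animal may enter that tissue as well, leaving too little contrast to count by.

This happens in mosquitoes, where flight muscle broken during dissection takes up CM-DiI and hides haemocytes near the junction. Midges have flight muscle in the same position, so dissection may make them seem poorer in cells than they are. That is only a suspicion, and you also need to confirm that the dye labels midge haemocytes selectively.

I would try the intact method used for mosquitoes first. Take about 75 µM dye and 20 minutes of live incubation as starting values. Chill the midge, hold it dorsal side up without squashing the thorax, and count through the cuticle within set landmarks. In a pilot batch, dissect each animal afterwards and recount that area. Lower counts together with newly glowing fibres would point to the same masking, in which case do all your junction counts before any cutting.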